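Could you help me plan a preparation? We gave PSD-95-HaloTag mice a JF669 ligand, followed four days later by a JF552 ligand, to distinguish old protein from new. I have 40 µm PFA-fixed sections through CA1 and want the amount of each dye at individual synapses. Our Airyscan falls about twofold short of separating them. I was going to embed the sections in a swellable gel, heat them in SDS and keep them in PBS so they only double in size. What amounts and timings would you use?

Make two changes: leave out the hot SDS, and expand in pure water.

Each dye is covalently bound to HaloTag, but it stays in the gel only if that protein does. Denaturation or digestion can release it and make synapses read too low. How much would be lost is unknown, but at twofold you need not take the risk. Intact sections in the gel below only about double in water, and PBS would leave you short of resolution.

1. Incubate the sections for 1 hour in PBS containing 0.033 mg/ml acryloyl-X.
2. Make up 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, 2 mg/ml TEMED and 2 mg/ml APS in cold PBS. Shake the tissue in this on ice for 30 minutes.
3. Let it set in chambers for 1 hour at 37°C.
4. Cut away spare gel and go directly into pure water for three washes of 1 hour each at room temperature.
5. Place each section in a glass-bottom well and press a coverslip onto four dabs of silicone grease around it. If it drifts, use wells precoated with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
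6. Acquire Airyscan stacks with a 40×/1.2 water objective at about 57 × 57 × 230 nm per voxel.
7. Register the channels, segment synapses and subtract local background. Convert both dyes to concentrations against identically imaged standards before adding or comparing them.

Water has not worked for every lab. Thick, unsoftened slices with heavier anchoring and more acrylate and crosslinker tend to crack or deform, and the reason has not been isolated. Keep this recipe together and pilot one section. Compare landmark distances, inspect for damage, and total the background-subtracted fluorescence in matching regions before and after. Dilution alone will make voxels about eightfold dimmer.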